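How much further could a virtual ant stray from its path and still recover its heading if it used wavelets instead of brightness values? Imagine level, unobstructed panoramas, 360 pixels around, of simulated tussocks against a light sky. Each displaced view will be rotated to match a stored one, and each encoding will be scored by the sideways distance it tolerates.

Most people would subtract the raw greyscale distance P from the wavelet distance W. But let Z be the distance for greyscale with the sky zeroed in both views. Then

W − P = (W − Z) + (Z − P).

The last term requires no feature extraction. In these scenes at 1°/px, raw greyscale is about the worst encoding, whereas zeroed pixels match edges and beat wavelets, making W − Z negative.

Report P and Z together, at matching resolution and conditions, and credit wavelets only where W − max(P, Z) is positive.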